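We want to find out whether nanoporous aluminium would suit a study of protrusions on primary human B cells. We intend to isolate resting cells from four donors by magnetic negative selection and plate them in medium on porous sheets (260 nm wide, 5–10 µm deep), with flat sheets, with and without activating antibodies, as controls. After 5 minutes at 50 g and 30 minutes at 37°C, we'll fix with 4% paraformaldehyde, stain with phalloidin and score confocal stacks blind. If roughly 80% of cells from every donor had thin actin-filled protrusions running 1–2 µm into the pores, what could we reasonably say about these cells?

You could say that most resting B cells from all four donors readily extend thin, actin-rich, microvillus-like protrusions into the pores without deliberate activation, so the material suits your study.

Could the spin have pressed them in? At 50 g, a lymphocyte's buoyant weight is roughly 5–10 pN, giving around a pascal or less across its contact area. Forcing membrane and cortex into a 260 nm pore would take roughly hundreds of pascals, so the spin merely settles the cells. They then have 30 minutes at 37°C to remodel freely. Actin-filled projections of 1–2 µm are therefore reasonably read as the cells' own structures, with their shape guided by the pores.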